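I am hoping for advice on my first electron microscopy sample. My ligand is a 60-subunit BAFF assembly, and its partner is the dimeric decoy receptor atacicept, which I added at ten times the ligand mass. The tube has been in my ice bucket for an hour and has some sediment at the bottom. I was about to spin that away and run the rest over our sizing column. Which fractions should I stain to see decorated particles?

This complex has very low solubility on ice but dissolves again at room temperature, so that sediment probably contains nearly all your decorated particles. Loading only the liquid would give you little besides unbound receptor.

Swirl the tube, withdraw a little and let it warm on the bench. If it turns clear, and clouds again on ice, you have no reason to assume permanent crosslinking. Briefly centrifuge the main tube at 4°C and keep the solid. Test the liquid for BAFF before throwing it out.

Dissolve the solid in room-temperature buffer, using 20 mM HEPES pH 8.2 with 130 mM NaCl. Let the whole chromatography setup reach room temperature before injecting, and never put the fractions in your ice bucket. Stain the early peak at roughly 20 µg/ml with 2% uranyl formate.

The supporting evidence is still slim, so confirm both proteins on a gel and image the ligand alone too. Coating should widen the particles from around 220 Å to around 340 Å. Reserve dilution, additional receptor or a monovalent partner for a sample that stays cloudy when warm.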